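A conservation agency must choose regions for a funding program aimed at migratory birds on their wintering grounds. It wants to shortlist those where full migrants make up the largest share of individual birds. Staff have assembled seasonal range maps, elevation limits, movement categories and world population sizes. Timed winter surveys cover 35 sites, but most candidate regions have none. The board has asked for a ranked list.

Each population size here is a single number for the whole world, while the ranking depends on local shares. How those shares are estimated can decide who gets funded.

Suppose a cell contains M full migrant species averaging a birds each, and R other species averaging b birds each. A census would give

P = Ma/(Ma + Rb).

If movement category is unrelated to local abundance, a and b are similar and cancel, leaving P ≈ M/(M + R). This is the result of weighting all species equally, and range maps are enough to calculate it.

Estimating a and b from world population divided by range area looks more faithful to the board's question. Yet a migrant that is numerous somewhere then becomes numerous throughout its range, and may lift regions it barely uses to the top. Such errors can erase most of the agreement with ground surveys.

Build the list as follows.

1. Lay winter ranges on an equal-area grid and exclude unsuitable elevations. Keep species whose populations are unknown.
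2. Calculate M/(M + R) per cell. Do not merge nomads or altitudinal migrants with full migrants.
3. Check the cancellation at each surveyed site with an analysis of variance of log abundance by movement category. If migrants are consistently commoner, their share will be understated.
4. At well-separated sites withheld from any fitting, divide effort-corrected migrant counts by the corresponding totals. Regress mapped shares on these, and report slope and R².
5. Repeat with population weights on matching species sets, and keep equal weights unless the alternative does better.
6. Average the chosen cell values within each region and rank the regions by this typical local share.

Tell the board that high shares will probably be underestimated, so a fixed percentage cutoff could exclude deserving regions. Experience outside North American winter birds is thin, and close decisions warrant new surveys.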